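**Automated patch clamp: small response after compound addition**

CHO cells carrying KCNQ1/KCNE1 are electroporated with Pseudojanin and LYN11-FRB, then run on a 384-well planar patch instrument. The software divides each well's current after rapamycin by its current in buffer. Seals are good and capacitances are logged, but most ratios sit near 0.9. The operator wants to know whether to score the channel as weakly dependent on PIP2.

Check the starting current first. Pseudojanin is active before rapamycin and, with its anchor, can nearly eliminate this current, a loss that ratios hide. Run parallel wells with phosphatase-dead Pseudojanin plus anchor. Disable minimum-current filters, which reject the most affected cells. Without rapamycin, at a matched voltage and time after break-in, divide current by capacitance and calculate basal inhibition = 1 − (mean active density / mean dead density). If baselines differ, report the loss, because ratios then describe only surviving current. Labs' results vary, so test your own cells.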